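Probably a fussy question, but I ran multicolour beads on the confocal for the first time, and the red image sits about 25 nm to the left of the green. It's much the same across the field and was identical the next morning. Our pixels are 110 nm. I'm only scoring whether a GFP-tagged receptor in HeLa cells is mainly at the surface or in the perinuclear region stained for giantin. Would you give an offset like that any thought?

Not for that measurement. An offset of 25 nm is less than a quarter of one of your pixels and roughly a tenth of the confocal's lateral resolution, whereas the cell edge and the Golgi region are generally microns apart. A small, uniform, repeatable shift is what a well-aligned instrument looks like, so I'd leave it uncorrected and start scoring.

A few ordinary choices will do more for your results:

- Take a short z-stack, or use a consistent plane through the giantin signal. HeLa cells are flat enough that the top or bottom membrane can look like internal fluorescence.
- Choose cells with low to moderate, unsaturated GFP, because heavy expression can hold receptors up in the ER and Golgi.
- Define surface, perinuclear and mixed categories beforehand, then score blind, aiming for 50 to 100 cells per condition in each of three experiments. If you'd prefer a continuous measure, use the fraction of background-subtracted cell GFP inside a slightly expanded giantin mask.

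Save the bead images with the date and objective as a baseline, and repeat them after a service. The offset would only need correcting if you later measured distances of tens of nanometres, such as the receptor's position within a Golgi stack.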